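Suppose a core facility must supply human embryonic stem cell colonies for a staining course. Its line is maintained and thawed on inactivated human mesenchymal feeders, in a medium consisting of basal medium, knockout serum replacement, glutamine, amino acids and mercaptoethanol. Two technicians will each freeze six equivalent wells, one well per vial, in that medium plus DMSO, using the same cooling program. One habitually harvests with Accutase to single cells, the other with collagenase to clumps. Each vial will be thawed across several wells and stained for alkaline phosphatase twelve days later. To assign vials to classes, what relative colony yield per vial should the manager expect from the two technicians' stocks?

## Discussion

What would I expect by default? Human embryonic stem cells often die after dissociation, and no ROCK inhibitor is listed. That points toward far more colonies from collagenase clumps.

But do clumps freeze well? Not especially. With slow cooling in DMSO, ice can spread between connected cells. Water and cryoprotectant move less evenly. Many thawed clumps break up, fail to attach or differentiate. Single cells avoid some of this damage. Their main danger comes after plating.

What do they land on here? They land on human mesenchymal feeders. I notice that the medium lists no added FGF2, yet it maintains the line. That suggests these feeders supply substantial support themselves. Such cells make matrix and survival factors. I suspect they could rescue some isolated cells, although supporting established colonies doesn't prove that.

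How much rescue is needed? I should count colony founders per vial. One well gives perhaps hundreds to a few thousand clumps, or around a million single cells. Each surviving clump makes roughly one colony, however many cells it holds. As an illustration, a tenth of a thousand clumps gives a hundred colonies. A million single cells match that if just one in ten thousand succeeds. Even modest feeder support would put them ahead.

Could the readout erase that advantage? Twelve days should let single founders form visible colonies that stain for alkaline phosphatase. They may be smaller, but they still count. Splitting each vial across wells limits merging.

So I'd expect the Accutase vials to yield at least as many colonies, and plausibly several times more. I'm only moderately sure of the direction and less sure of the ratio. The manager shouldn't treat them as inferior stock. Thaw and stain one vial from each technician before fixing the class allocations.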